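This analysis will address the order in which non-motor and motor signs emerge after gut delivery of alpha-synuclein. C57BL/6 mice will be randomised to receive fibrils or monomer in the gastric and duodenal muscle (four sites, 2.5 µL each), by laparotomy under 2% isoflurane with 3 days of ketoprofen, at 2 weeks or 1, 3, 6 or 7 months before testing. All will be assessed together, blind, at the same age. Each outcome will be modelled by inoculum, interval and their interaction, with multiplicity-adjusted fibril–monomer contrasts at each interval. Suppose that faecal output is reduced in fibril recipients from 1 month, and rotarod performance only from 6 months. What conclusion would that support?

Consider what a mouse brings to the test day. One operated on two weeks earlier has recently had anaesthesia, gut handling and ketoprofen, and may still be healing, whereas one injected seven months earlier has long recovered. That could shift behaviour between intervals, but each fibril group has a monomer group with the same surgery and recovery time. To explain your contrasts, surgery would have to affect fibril recipients selectively. Postoperative ileus and the drug effects generally resolve within days, and a deficit that appears at one month and persists is a poor fit for them.

Testing at one age also means that the long-interval mice were younger when injected. Age is matched within each contrast, so this cannot create a fibril effect, although it could alter the apparent latency. To account for the ordering, susceptibility would have to change sharply over a few months of adulthood. That is much less plausible than gradual progression, particularly as the gut deficit is already present in groups whose rotarod performance shows no detectable change.

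Your result would support the conclusion that, relative to monomer, gut-delivered fibrils cause reduced faecal output months before a detectable motor deficit. Gut dysfunction becomes detectable between two weeks and one month, and rotarod impairment between three and six months, with the interaction estimates indicating how firmly each effect changes over time. This is a group-level ordering for these two assays. It is consistent with gut-to-brain progression, but demonstrating spread or a vagal route would need pathology or vagotomy.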